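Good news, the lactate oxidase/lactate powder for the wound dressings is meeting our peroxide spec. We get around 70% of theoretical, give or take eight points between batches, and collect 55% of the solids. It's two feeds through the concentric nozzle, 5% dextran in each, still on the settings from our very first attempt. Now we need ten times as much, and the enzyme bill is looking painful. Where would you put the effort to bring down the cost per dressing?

I'd go after collection first, then enzyme loading. Raising recovery from 55% to 80% would cut enzyme cost per dressing by about 30%, and an untuned loading may offer as much again.

- Find the missing powder by weighing or rinsing the chamber, cyclone and filter after one run. Fines on the filter are likely at 5% dextran, so try 10 to 15% solids, less atomising gas and full aspiration. Raise the actives in proportion to keep the powder's strength. Sticky walls instead call for slower feeding or more dextran relative to lactate, which is hygroscopic as the sodium salt. Do these trials with a cheap protein replacing the enzyme.

- Test a half and a quarter of the present enzyme dose on the bench, then in a wetted dressing. Enzyme mainly sets the rate while lactate sets the total available, and if oxygen supply is limiting, extra enzyme buys little. Check the whole peroxide time course against the spec.

- Measure enzyme activity before and after drying, since 70% peroxide yield doesn't tell you how much survives. If the loss is substantial, aim for a 55 to 65 °C outlet and replace a third to a half of the enzyme feed's dextran with trehalose. Keep that feed cold and near pH 7.

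- If the enzyme is in the centre feed, try one batch with it outside and the lactate inside. The droplet core stays wet longest, so lactate may diffuse in and react with enzyme there, wasting peroxide during drying. The gain is uncertain for your oxidase, which could be short of oxygen in the core or damaged at the surface, so compare both peroxide yield and retained activity before switching.

- Tighten the batch variation by weighing both feeds before and after each run and logging outlet temperature and powder moisture. A narrower spread lets you put less excess powder in each dressing.

Beyond that swap, I'd leave the missing 30% of peroxide until last, as lactate is cheap and some loss is expected from peroxide reacting with the pyruvate formed. Do ask about catalase contamination when you request a bulk enzyme quote.

Get the tenfold increase through higher solids and longer runs on the same nozzle, emptying the collector regularly so the powder doesn't sit warm. Confirm on one intermediate batch, including sterilisation and storage, because today's spare enzyme may be what covers those losses.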